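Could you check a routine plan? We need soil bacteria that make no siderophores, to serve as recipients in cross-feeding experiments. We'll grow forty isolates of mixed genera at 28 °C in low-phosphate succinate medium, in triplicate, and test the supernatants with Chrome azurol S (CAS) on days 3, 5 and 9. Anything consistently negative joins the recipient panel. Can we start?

You would be judging what forty different organisms can do from a single environment, and a shared environment can hide ability in those it suits least. Fat cells adapted to 31 °C have greater maximal respiration than controls at that temperature, yet the advantage can vanish at the customary 37 °C, for unknown reasons.

Your customary setting is the medium. One Rhodococcus is nearly silent on succinate but produces plenty on glucose. Such a strain could enter your panel, and its self-sufficient growth might later pass for cross-feeding.

So revise the plan first, because one carbon source cannot establish a nonproducer. Even glucose can leave a productive Pseudomonas negative. Run separate succinate and 20 mM glucose cultures, plus 5 mM benzoate if feasible. Try full phosphate too, about 70 mM, since a tenfold cut can lower yield almost threefold. Dilute those supernatants and their blank fivefold in water to limit interference. Accept only isolates that grow well, stay negative throughout and give no halo on CAS agar.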